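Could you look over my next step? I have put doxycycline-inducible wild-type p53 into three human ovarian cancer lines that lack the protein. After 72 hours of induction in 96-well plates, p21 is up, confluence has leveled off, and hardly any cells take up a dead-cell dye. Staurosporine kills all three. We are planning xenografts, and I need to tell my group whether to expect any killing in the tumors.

The usual approach is to predict from those plates, but growth on plastic can conceal p53-driven apoptosis. Staurosporine shows only that the cells can die from a different trigger. I would base your prediction on 3D cultures, with monolayers run beside them.

First, embed each line in cold Matrigel and medium at 3:2, starting near 5,000 cells per chambered coverslip well. Set the gels at 37°C, add medium, and wait two days.

Next, give doxycycline or vehicle in both formats, including parental cells to exclude drug toxicity.

At 72 hours, apply calcein AM and ethidium homodimer to intact gels, because extraction may lose dead cells. Score dead / (live + dead) at several depths. Use additional wells for cleaved caspase-3 and EdU.

Call it apoptosis if both death readouts rise over vehicle and death extends beyond the centers of large colonies. Arrest may occur too.

This concern comes from mouse lung tumor cells, and findings elsewhere are inconsistent. Your paired cultures will test it, and TUNEL and Ki67 staining of the xenografts can confirm the answer.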